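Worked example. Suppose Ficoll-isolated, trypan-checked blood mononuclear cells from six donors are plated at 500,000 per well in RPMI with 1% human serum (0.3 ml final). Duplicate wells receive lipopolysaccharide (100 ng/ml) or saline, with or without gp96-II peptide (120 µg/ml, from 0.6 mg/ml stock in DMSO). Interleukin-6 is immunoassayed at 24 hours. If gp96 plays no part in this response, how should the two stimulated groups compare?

The peptide-treated wells should contain far less interleukin-6 than those given lipopolysaccharide alone, probably close to background, even if gp96 plays no part. The cause is the solvent.

Reaching 120 µg/ml from a 0.6 mg/ml stock is only a fivefold dilution. Each 300 µl well therefore receives 60 µl of stock, making it 20% DMSO by volume, or roughly 2.8 M. Mononuclear cells are normally cultured with no more than about 0.1 to 0.5%, and even 1 to 2% can alter cytokine production.

Could the drop then reflect dead cells instead of an anti-inflammatory action? Here it almost certainly would. At 37 °C, 20% DMSO causes severe osmotic stress and membrane damage, and most cells will be dead or nonfunctional well before 24 hours. Monocytes need several hours of transcription and translation to release substantial interleukin-6, so little will be made. Any toxicity of the peptide itself would be hidden beneath this.

Nothing in the design separates this damage from specific inhibition. The trypan check describes the cells before treatment. The wells without peptide have no matched DMSO, and the unstimulated peptide wells would read low whether their cells were alive or dead. All six donors would show the same convincing but misleading suppression.

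To test gp96, prepare the peptide in an aqueous vehicle if it dissolves, or use a much stronger DMSO stock. A 24 mg/ml stock would give 0.5% DMSO at the same dose. Put the same solvent concentration in every well and measure viability at 24 hours, which will also reveal whether the peptide itself is toxic. With healthy cells, matched vehicle and no off-target peptide activity, the two stimulated groups should give similar interleukin-6 if gp96 is uninvolved.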